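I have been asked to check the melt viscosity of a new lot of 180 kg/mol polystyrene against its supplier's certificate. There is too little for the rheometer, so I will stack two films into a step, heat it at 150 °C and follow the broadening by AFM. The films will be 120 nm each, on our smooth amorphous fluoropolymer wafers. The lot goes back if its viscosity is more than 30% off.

My first thought is the usual no-slip fit, but I should size the slip first. Gentle levelling suppresses it compared with dewetting, probably because some chains stay adsorbed. What remains is still large. Above roughly 100 kg/mol on this coating, the slip length b plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements: aNe/n = 0.3 nm × 517/0.45, where n is a fitted adsorption parameter tied to that Ne. Tens of nanometres would suit only short chains.

My base plus half the step is h₀ = 180 nm, so the speed-up, 1 + 3b/h₀, is roughly 6.5. I would get about a sixth of the true viscosity and reject a good lot.

I will therefore anneal an identical step on bare silicon alongside and fit it with b = 0. That gives v, surface tension divided by viscosity, and so the number for the certificate check. On the coated wafer I will fix v and fit only b in ∂h/∂t = −(v/3)∂/∂x[(h³ + 3bh²)∂³h/∂x³], since that profile alone cannot reliably separate the two.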